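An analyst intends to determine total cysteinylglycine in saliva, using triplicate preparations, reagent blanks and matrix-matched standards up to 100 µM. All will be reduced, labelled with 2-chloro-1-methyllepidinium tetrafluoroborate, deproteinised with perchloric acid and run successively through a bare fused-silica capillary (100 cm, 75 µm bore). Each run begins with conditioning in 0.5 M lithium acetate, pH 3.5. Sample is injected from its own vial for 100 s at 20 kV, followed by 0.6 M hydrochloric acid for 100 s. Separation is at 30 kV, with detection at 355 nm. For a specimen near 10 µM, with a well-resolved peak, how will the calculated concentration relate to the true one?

I start with the injection, because it is electrokinetic, and the amount entering the capillary depends on the sample's conductivity as well as its concentration. If a specimen were much saltier than the standards, it would load less analyte and read low. Here, though, the standards are matrix-matched, and every preparation receives the same reagents and perchloric acid, which should supply much of the conductivity. Ordinary differences between salivas should therefore have only a modest effect. The hydrochloric acid injection that follows is a stacking step: it titrates acetate to create a low-conductivity zone that sharpens the cationic analyte band, and it does so for standards and specimens alike. Separate sample vials also avoid progressive depletion of a shared solution.

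Next I wonder about carryover, since the labelled thiol is cationic and bare silica can bind cations. To inflate a 10 µM result by 10%, about 1% of the top standard would have to survive and reappear in the next analyte peak. That seems unlikely. At pH 3.5 most silanols are protonated, 0.5 M lithium competes strongly for the remaining sites, and this small, soluble derivative should wash out during conditioning. Any material slowly leaving the wall would tend to raise the baseline without forming a matching peak. A film on the capillary tip or electrode would be diluted enormously in the next vial, and a reagent blank placed after the top standard would reveal either route.

I therefore expect the calculated concentration to be close to the true total, about 10 µM, within ordinary analytical error of very roughly 5 to 10% and with no substantial bias in either direction. Reduction brings the disulfide and protein-bound forms into the measurement before protein is removed, and the specimen lies well inside the calibration range, with any endogenous content of the standards' matrix allowed for as usual.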